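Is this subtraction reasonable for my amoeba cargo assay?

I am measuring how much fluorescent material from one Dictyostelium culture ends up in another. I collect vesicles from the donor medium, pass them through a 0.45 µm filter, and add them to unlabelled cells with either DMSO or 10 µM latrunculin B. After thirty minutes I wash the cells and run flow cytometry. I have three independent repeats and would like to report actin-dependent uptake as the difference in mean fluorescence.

Yes, you can analyse it as planned. For each repeat, calculate mean fluorescence in DMSO minus mean fluorescence in latrunculin B, then report the average difference and its spread. To express it as a percentage, divide by the DMSO signal after correcting that signal for autofluorescence, and multiply by 100.

There is a related experiment in which this drug misleads. When live Dictyostelium donors and recipients share a dish, latrunculin B encourages nanotubes between them, so it cannot provide a tube-free baseline. That job calls for 50 µM cytochalasin D. Your cargo arrives in a filtered preparation, which leaves no donor cells for a tube to reach. Any connections among recipients could only redistribute material already taken up, without adding to the population's total. Latrunculin is therefore doing its usual job of inhibiting actin-driven engulfment.

Check that solvent concentration, vesicle dose, washing and cytometer settings were the same in each pair. The remaining fluorescence may include surface-bound vesicles and uptake that escaped inhibition, so label your difference as latrunculin-sensitive uptake.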